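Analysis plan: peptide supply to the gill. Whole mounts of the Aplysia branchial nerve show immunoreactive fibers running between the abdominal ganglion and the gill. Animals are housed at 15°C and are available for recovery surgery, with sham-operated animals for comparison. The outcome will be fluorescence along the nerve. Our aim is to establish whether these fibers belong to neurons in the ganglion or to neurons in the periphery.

The usual first attempt would be to tie the nerve and seek accumulated peptide the next morning. However, accumulation may never show, whereas disconnected axons take days to lose their staining. We will therefore fix 72 hours after tying and score each segment for loss relative to sham nerves. A dim ganglion side will indicate mostly peripheral neurons, and a dim gill side mostly central ones. Unchanged staining will count as inconclusive. Because this interval comes from limited experience with the esophageal nerve, we will also include a later time point.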